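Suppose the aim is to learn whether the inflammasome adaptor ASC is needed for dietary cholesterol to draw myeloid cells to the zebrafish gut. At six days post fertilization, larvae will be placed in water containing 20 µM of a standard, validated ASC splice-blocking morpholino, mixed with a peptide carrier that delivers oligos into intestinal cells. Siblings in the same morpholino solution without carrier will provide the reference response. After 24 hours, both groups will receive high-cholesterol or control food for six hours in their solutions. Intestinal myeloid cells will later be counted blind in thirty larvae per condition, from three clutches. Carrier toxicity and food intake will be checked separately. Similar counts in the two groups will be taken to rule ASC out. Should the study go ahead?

The comparison depends on the morpholino staying out of gut cells unless the carrier is present. That is a reasonable expectation for skin, since a large, uncharged oligo crosses membranes poorly. But six-day larvae have an open gut and swallow their medium, so both groups will bathe their intestinal lining in 20 µM morpholino for thirty hours. Larval enterocytes, especially the lysosome-rich ones, take up macromolecules avidly without help. Much of that cargo will remain in vesicles, but morpholinos resist enzymatic breakdown, so they can accumulate, and only a small share needs to escape to alter splicing. The reference larvae could therefore lose ASC in the very tissue that meets the cholesterol. If ASC is required, both groups would respond weakly, and their similarity would be read as showing the opposite.

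Would the control food expose this? It would show that the cholesterol response was small, but without larvae free of ASC morpholino, I couldn't distinguish suppression from a diet that worked poorly.

The groups could also match because neither loses enough ASC. Blocking splicing leaves existing protein in place, and a day may be too short to clear it. Validation of the oligo elsewhere doesn't establish depletion by this route.

The carrier might irritate the gut or reduce feeding, but both possibilities are being checked, and each group has its own control diet. Thirty larvae per condition, counted blind across three clutches, should also reveal a substantial difference. I see no reason to change those parts.

I would not run the study as designed, because I think there is a serious chance that the reference is itself knocked down, though I can't say how completely. Use a standard control morpholino with the same carrier as the reference, and confirm ASC protein loss in dissected intestines against that group. Similar responses would then count against a role for intestinal ASC, provided cholesterol clearly recruits cells in the controls.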